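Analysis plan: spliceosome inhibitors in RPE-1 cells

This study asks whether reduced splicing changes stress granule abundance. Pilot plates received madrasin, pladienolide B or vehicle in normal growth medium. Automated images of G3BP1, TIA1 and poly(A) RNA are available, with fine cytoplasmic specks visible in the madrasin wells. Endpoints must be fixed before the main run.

The primary endpoint will be the percentage of granule-positive cells after a terminal 30-minute pulse of 0.25 mM arsenite, with unpulsed wells for every treatment. We expect splicing inhibition to lower it. The pilot cannot detect this because its baseline is already near zero.

Specks will be classed as "stress-like granules" pending eIF3b, eIF4B and RPS6 staining and cycloheximide and ISRIB tests, interpreted jointly against arsenite controls. The pilot markers are insufficient, since madrasin puncta carry them while lacking those three proteins and resisting both drugs.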